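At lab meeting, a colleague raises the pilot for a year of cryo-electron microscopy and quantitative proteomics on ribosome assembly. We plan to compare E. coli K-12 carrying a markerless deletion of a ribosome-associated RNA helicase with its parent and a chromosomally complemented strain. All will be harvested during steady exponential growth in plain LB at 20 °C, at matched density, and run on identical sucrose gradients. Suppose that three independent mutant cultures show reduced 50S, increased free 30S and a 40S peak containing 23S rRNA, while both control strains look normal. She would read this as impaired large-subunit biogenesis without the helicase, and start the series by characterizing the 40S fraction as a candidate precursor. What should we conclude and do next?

The colleague's reading would fail if something other than loss of the helicase produced the profile between culture and gradient. The strain comes first. A polar effect or secondary mutation could disturb ribosomes, but the deletion is markerless and a chromosomal copy restores the normal pattern, which makes both explanations unlikely.

The cells then grow at 20 °C. Cold shock, starvation or entry into stationary phase could alter ribosome pools, but these cultures are in steady exponential growth at matched density. Plain LB contains no selective antibiotic or inducer to disturb assembly. Cold stabilizes misfolded RNA, making it a sensible condition for exposing a helicase requirement, and both controls experience it too. The mutant may grow more slowly, but slow growth alone would be expected to lower ribosome content without creating a new peak and unbalancing the subunits.

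During lysis and centrifugation, low magnesium or nuclease activity could unfold or damage mature 50S particles. General handling damage should also appear in the controls on identical gradients, and it does not. Simple dissociation of 70S would raise both free subunits, whereas here 50S falls as 30S rises. That is the pattern expected when small subunits lack mature partners. Mutant particles might be unusually fragile, but that would itself suggest faulty construction.

Finally, the collected 40S fraction will include some material from the neighbouring peaks. Spillover cannot readily create a distinct peak in three independent cultures, and its 23S rRNA identifies large-subunit material. The particles could be productive intermediates, dead ends or partly degraded subunits. Calling them a candidate precursor leaves those possibilities open, and their structures and protein composition are exactly what the planned work will examine. Proof that they mature is therefore not a condition for starting.

None of these alternatives undermines the proposal. It is very likely that large-subunit biogenesis is impaired without the helicase at 20 °C, and the series should begin as planned with cryo-electron microscopy and quantitative proteomics of the 40S fraction.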